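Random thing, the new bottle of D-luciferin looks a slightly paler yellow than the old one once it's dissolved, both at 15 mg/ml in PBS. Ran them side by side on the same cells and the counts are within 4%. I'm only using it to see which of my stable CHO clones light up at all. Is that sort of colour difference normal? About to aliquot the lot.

Yes, that's normal, so go ahead and aliquot. Luciferin solutions vary a little in shade between lots, and older material often looks darker as traces of oxidation products build up. Your side-by-side test is the one that matters, and 4% is within ordinary pipetting variation.

Make single-use aliquots, protect them from light, and freeze at -20°C, or at -80°C if they need to last many months. For screening the clones, dilute 1:100 into medium for the usual 150 µg/ml, and include a well of untransfected CHO cells so the dim positives are easy to call.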